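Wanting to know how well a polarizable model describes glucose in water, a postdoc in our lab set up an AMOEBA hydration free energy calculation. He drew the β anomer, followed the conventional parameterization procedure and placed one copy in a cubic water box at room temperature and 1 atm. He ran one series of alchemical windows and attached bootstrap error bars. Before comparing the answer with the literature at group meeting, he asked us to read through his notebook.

The calculation should be repeated with the oxygen quadrupoles at 100% of their gas-phase values. Convention shrinks those on hydroxyls to 60–70%, an adjustment inherited from small alcohols. It softens the lone pairs' attraction to water at each hydroxyl, leaving glucose about 4–6 kcal/mol short of the commonly cited hydration free energy. Longer sampling cannot recover that, and the ring oxygen's setting hardly matters.

He should regenerate the multipoles for both anomers with Poltype2, reducing no oxygen quadrupoles and adding no scaling on hydrogen. The guide values below assume grid-based distributed multipole analysis and need confirming under other schemes. Because the workflow can scale automatically, he must read the final parameters alongside the unscaled ones. Wherever 0.7 was applied, every component of that quadrupole gets divided by 0.7.

Next he should evaluate ΔG(hydration) = ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water), with each term defined for switching the interaction off. The spread of three replicates should replace his bootstrap bars, which tend to be too narrow. The β form should come to around −26 kcal/mol, but the quantity to set against the literature's −25.5 is the average weighted 36% α and 64% β.

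That literature number is open to question, since glucose's tiny vapor pressure is hard to determine. He should therefore also count sugar–water hydrogen bonds, expecting about 11 with donor and acceptor within 3.5 Å and angles over 145°. Donor lifetimes should be roughly 8 ps, though that is probably too long for α. At 0.1 mol/kg, diffusion corrected for box size should be close to 6.6 × 10⁻¹⁰ m²/s. Shell structure is too insensitive to help.

His conclusions should stop at about 0.5 mol/kg, as concentrated solutions can diffuse severalfold too slowly with full quadrupoles. Other sugars remain untested and would need runs at both 0.7 and 1.0, judged against independent measurements.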